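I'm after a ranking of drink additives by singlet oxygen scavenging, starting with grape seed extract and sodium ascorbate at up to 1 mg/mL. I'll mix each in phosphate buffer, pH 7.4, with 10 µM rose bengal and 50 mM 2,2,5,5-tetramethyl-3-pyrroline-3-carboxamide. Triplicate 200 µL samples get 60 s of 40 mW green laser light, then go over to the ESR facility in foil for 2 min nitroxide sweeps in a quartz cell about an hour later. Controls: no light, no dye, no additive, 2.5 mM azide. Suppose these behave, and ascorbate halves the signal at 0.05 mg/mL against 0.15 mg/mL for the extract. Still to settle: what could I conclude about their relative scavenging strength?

I could not rank their singlet oxygen scavenging from this. Ascorbate would be three times as potent by mass at lowering the final ESR signal, but that signal also depends on how much nitroxide survives the trip.

Ascorbate reduces nitroxides to ESR-silent hydroxylamines, and foil does nothing to stop it. Is that fast enough to matter? At 0.05 mg/mL, sodium ascorbate is about 250 µM, probably well in excess of the nitroxide. Five-membered nitroxides are relatively resistant, but a rough rate constant of 0.1 to 0.5 per molar per second still gives about 10 to 35% loss in an hour if the ascorbate persists. That could be a large part of the observed halving. Grape seed polyphenols generally reduce such nitroxides much more slowly, so the bias favours ascorbate and could account for much or all of the gap.

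None of my controls would reveal this. Azide supports singlet oxygen as the source of the signal, but says nothing about its later loss.

I will irradiate additive-free samples, add each additive afterwards in the dark, and follow the signal for an hour against a buffer-only addition. For the ranking, I will irradiate at the spectrometer and read immediately at a fixed delay, confirming that loss over that interval is negligible. If available, singlet oxygen phosphorescence lifetimes at 1270 nm would measure quenching directly and avoid the reporter altogether.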